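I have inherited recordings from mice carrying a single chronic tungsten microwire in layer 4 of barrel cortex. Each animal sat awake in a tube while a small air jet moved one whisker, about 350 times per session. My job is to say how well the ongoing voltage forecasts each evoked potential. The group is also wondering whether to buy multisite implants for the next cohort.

A quick answer would make these responses look too random, and I might blame the lone wire. The stock state measure, 1–5 Hz power over 1–50 Hz power, comes from anesthesia. Waking states differ at higher frequencies too, so it could cost me about a third of the explainable variance.

I need to fit the numerator for each session. Using two prestimulus seconds, I'll try several lower edges from 1 Hz and upper edges from 5 through at least 40 Hz. Stopping at 10 would probably miss the peak.

Each candidate ratio, together with baseline-corrected voltage just before the puff, will predict two principal component weights of the first 25 ms of response. I'll filter causally, lock away 30% of trials, and pick the band by five-fold cross-validation on the remainder. On the locked trials, I want it to beat 1–5 Hz by over two resampling standard errors, with shuffled data predicting nothing.

The purchase can wait. One well-placed wire is probably enough for this question.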